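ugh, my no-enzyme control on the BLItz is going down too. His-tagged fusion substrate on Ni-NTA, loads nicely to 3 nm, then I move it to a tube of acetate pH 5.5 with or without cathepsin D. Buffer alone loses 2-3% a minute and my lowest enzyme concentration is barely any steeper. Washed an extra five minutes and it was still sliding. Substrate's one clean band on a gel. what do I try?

Your substrate is most likely sliding off the Ni-NTA, so try the 4 µL drop holder instead of the tube. At pH 5.5 the histidines start to protonate and lose their grip on nickel, so extra washing won't cure it. In a drop, net loss can essentially stop, probably because released protein stays close and rebinds, while cleaved fragments have no tag and still leave.

After loading, wash for 60 seconds in a tube of acetate, without waiting for it to flatten. Wash for 30 seconds in a fresh drop to let the transfer shift settle, then replace it with 4 µL of enzyme in the same buffer. Fit the early linear slope, roughly 2 to 10 seconds. This may not hold in every buffer, so first confirm that a no-enzyme drop stays level for your full measurement time. Keep drops under about five minutes to limit evaporation.

If it still slides, load fresh tips to about 1 nm, since a crowded surface holds some protein only weakly. Run one at pH 7.5 and one in acetate, both without enzyme. If only the acetate one slides, it's the pH. If both are steady, it was overloading. If both slide, look for EDTA, DTT or imidazole in the buffers and stocks, then try a fresh lot of tips.

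You can also try MES at pH 6.0, though cathepsin D activity falls quickly as the pH rises, or crosslink the captured substrate with brief EDC/NHS, quench with ethanolamine and check that it still cuts.

For longer runs, or pH 4 to 4.5 where the enzyme is usually much more active, use streptavidin tips, provided your substrate tolerates the pH. Biotinylate near one end, ideally through an AviTag, so that cleavage releases a large fragment. For a quicker try, use NHS-biotin at about 1:1 and desalt. Keep the labelling light, because molecules tethered on both sides of the cut release nothing. Load to about 1 nm and baseline until flat.

Whichever you use, match the enzyme's storage buffer across the final wash and all samples, and subtract a no-enzyme trace from an equally loaded tip. A pepstatin A control should bring the slope back to background. If even your highest enzyme concentration is barely steeper, digest some substrate in solution and run a gel to confirm it cuts. A gel time course is also your fallback for rates.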